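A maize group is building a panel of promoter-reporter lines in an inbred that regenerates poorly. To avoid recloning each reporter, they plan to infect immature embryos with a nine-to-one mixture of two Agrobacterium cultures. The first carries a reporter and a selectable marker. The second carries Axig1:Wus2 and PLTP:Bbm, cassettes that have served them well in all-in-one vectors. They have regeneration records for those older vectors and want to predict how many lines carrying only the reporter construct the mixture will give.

A forecast taken from the old records could promise a full panel when the true yield is close to nothing. To see why, follow the cells.

1. An infected cell receives the reporter, the morphogenes or both.
2. Cells with only morphogenes die under selection, and plants from cells with both are discarded.
3. Every useful line therefore starts from a cell without the Wus2 cassette, which must be stimulated by WUS protein made nearby.
4. Useful yield is then roughly the number of cells stably carrying only the reporter, times the fraction sufficiently stimulated, times the fraction of those that become plants.

The old records say nothing about the middle term, because each regenerating cell made its own WUS. The weak Axig1 promoter meets that need but may leave the middle term near zero, which extra embryos cannot remedy.

So use a second culture with the strong PLTP promoter driving both Wus2 and Bbm. Direct evidence against Axig1 is limited, so base the forecast on a pilot: divide independent, PCR-confirmed, morphogene-free events by embryos infected.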